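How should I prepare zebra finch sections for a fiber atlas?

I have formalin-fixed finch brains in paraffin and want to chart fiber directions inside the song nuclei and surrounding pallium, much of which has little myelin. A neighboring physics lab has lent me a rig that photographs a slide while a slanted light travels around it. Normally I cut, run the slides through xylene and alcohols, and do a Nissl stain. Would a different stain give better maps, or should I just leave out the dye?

Stop earlier than either option, and put the slides on the rig before they touch xylene.

Your rig does computational scattered light imaging, or ComSLI, which relies on refractive index contrast. Paraffin probably increases that contrast around fibers, even unmyelinated ones. If you dewax and omit the dye, expect a nearly clear section with readable major tracts and mostly noise in the gray matter you care about. Staining brings back some orientations, and which stain you pick matters little.

Here is what I would do.

1. Cut at roughly 5 µm, float onto slides, and dry without letting the wax melt. Skip the solvent baths, dye and solvent-based mounting medium.
2. Use unscratched slides and remove dust from the bare glass, as both scratches and dust scatter light.
3. Tilt the light to about 45°. Adjust the exposure on your waxed sample, which can saturate the camera at stained-slide settings.
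4. Keep that exposure and take a frame every 10–15° all the way around.
5. Correct uneven lighting by dividing every frame by a blurred, normalized picture of a diffuser lit from the same direction.
6. Plot intensity against lamp direction for each pixel and pair the peaks lying roughly opposite each other. The in-plane orientation is (φ₁ + φ₂)/2, modulo 180°, so peaks at 30° and 210° would mean 120°. Additional pairs mean crossings.
7. Look inside the nuclei for clean pairs and locally consistent directions that reappear in the next section. Good-looking tracts do not vouch for gray matter.
8. Now do your Nissl stain and rescan to outline the nuclei. The tract directions should match your first scan.

The evidence for the wax advantage is thin and the mechanism unproven, so try neighboring finch sections with and without wax first. Build the whole atlas from one preparation stage, and remember that other aligned structures contribute alongside axons.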